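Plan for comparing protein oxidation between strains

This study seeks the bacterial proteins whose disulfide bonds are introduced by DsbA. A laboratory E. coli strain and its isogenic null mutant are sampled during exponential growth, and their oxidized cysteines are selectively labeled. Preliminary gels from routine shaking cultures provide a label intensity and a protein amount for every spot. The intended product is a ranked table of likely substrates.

Base the primary comparison on both strains grown in completely filled, sealed screw-cap tubes, with an aerated pair grown at the same time. Given ample oxygen, certain substrates form disulfides without DsbA faster than growth supplies new reduced protein. They consequently appear almost fully oxidized in both strains, even under equal aeration.

Cultures will start from a dilute inoculum, and harvest tubes will stay shut while duplicates are used to follow density. At OD600 0.4, or earlier if growth slows, samples will go straight into ice-cold TCA at a final 10% (w/v).

Label and stain will be referenced to cytoplasmic proteins such as EF-Tu and GroEL. For each oxygen condition, the score will be (wild-type label/protein) / (mutant label/protein). Envelope proteins with conserved cysteine pairs that consistently score at least 1.5 will be ranked, and disappearing spots will be reviewed individually.

Because the oxygen effect has had little replication, OmpA will serve as a check. Its score should be clearly higher in sealed tubes. The table will show both scores, since dependence at low oxygen does not establish a requirement in air.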